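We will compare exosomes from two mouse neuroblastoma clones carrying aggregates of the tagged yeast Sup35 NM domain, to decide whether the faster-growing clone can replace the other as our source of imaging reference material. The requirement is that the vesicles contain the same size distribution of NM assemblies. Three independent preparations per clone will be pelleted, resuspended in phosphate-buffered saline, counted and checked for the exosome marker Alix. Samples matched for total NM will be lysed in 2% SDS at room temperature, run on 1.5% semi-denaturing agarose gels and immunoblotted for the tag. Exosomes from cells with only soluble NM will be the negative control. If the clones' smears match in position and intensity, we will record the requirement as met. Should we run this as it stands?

I need to know whether matching smears would mean matching assemblies inside the vesicles. Three independent preparations should reveal preparation-to-preparation scatter, matching total NM takes care of loading, and the soluble-NM control shows whether the tag or the handling produces a smear without pre-existing aggregates. Alix does not prove that all the pelleted NM is inside vesicles, but both clones go through the same isolation, so at least I am comparing the material we would actually use.

Next I should follow an assembly through the lysis. Two percent SDS is about 70 mM, many times its critical micelle concentration and in large excess over the protein in an exosome pellet. It will not run out. At room temperature the amyloid core of NM survives, which is why the gel works, but I expect most weaker contacts to go, including those that bundle fibrils, attach partner proteins and hold non-amyloid oligomers together. What migrates is therefore the SDS-resistant polymer released from each assembly.

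How much could that hide? NM is roughly 30 kDa, so a polymer of 100 subunits is about 3 MDa and, at around half a nanometre per subunit, about 50 nm long. A 100 nm vesicle could hold several. One clone might package them singly and the other in bundles of ten, giving a tenfold difference in assembly mass and the same smear. Likewise, labile oligomers in one clone and true monomers in the other would both run as monomer.

Does anything in the design exclude this? Equal smear intensity at equal total NM tells me only that the resistant fraction is similar. Replicates would repeat the same loss of information, and vesicle counts say nothing about how the contents are arranged. I have no evidence that the clones differ, but bundling would affect apparent size and brightness in imaging, and this assay could pass them either way.

So I would not run it as the sole acceptance test. I will keep the gel for polymer size, open a portion of each of the same preparations in mild non-ionic detergent, and compare NM sedimentation on sucrose gradients, including the pellet. I will record the requirement as met only if those profiles also agree within the variation between preparations.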